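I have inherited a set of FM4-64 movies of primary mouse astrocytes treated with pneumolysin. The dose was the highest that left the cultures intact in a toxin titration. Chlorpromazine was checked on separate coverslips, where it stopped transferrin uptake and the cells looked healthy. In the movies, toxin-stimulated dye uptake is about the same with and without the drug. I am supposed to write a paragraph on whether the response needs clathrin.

Overlapping curves can arise because the route ignores the drug, or because drug and toxin together injure cells, possibly adding signal through leakage or repair. Neither separate check tested that pairing. Evidence for the interaction is limited, so I need to look for it myself.

I will run vehicle, drug, toxin and both at this dose and several lower ones, counting the propidium iodide-positive fraction during uptake. I will judge inhibition only where toxin still stimulates uptake, that fraction stays below about 5%, and chlorpromazine adds no damage. If inhibition vanishes only where damage rises, those doses cannot identify the route.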